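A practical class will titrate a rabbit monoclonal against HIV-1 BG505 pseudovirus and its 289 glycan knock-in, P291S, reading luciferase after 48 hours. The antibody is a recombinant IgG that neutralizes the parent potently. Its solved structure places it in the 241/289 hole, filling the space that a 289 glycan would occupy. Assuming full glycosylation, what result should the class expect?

Model answer: A lone mutation can mislead when it disrupts several things and we reason backwards to just one. Deleting yeast FLO11, for instance, smooths colonies but also changes many genes that smoothness alone does not. P291S likewise blocks C3/V4 antibodies as well as hole antibodies, so an unknown sample would need separate knock-ins and C3/V4 mutants before assignment.

Such ambiguity needs an epitope that is still in doubt. This sample contains one antibody with an independently solved footprint, and we are predicting forwards from that structure. The glycan and antibody cannot occupy the same space.

The class should expect strong neutralization of the parent and much weaker or absent neutralization of P291S. The ordinary paired titration suffices. Relative activity, calculated as 100 × parent IC50 / mutant IC50, should fall well below 50%.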